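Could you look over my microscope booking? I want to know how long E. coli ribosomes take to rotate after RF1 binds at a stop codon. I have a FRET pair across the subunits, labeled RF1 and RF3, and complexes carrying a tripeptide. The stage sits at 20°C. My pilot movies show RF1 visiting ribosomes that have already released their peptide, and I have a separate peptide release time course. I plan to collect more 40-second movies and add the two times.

Book longer movies, and start with the tripeptide still attached. Ribosomes terminating for the first time behave as though a slow activation step must precede rotation. Your pilot ribosomes have already passed it, so your sum would give a few seconds for a wait near 30 s. Peptide release contributes only about 0.5 s, and saturating RF3 cannot remove the delay.

Record for six minutes at 10 frames per second, aiming for dye lifetimes near 300 s. Hold the temperature steady, since the wait falls to about 1 s at 30°C. Omit ribosome recycling factor, and analyze first and later RF1 bindings separately.

Titrate RF3, including zero, and fit the mean binding-to-rotation time:

τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3])

Here ka is the activation rate, K is the RF3 dissociation constant, and k0 and k3 are rotation rates without and with RF3. Fix k3 by timing rotation from productive binding of labeled RF3. Drop 1/ka for later bindings.

Finally, check that the first-binding plateau roughly matches RF1's bulk cycle time with excess complexes and saturating RF3.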